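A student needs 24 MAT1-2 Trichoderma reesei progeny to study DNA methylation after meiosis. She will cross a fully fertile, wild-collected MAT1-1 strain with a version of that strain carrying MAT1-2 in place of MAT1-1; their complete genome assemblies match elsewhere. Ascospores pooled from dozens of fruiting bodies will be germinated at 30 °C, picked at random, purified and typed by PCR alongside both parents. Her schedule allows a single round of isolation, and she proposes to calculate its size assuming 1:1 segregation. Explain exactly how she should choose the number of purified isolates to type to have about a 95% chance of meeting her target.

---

The calculation depends on whether each purified isolate has an independent, even chance of being MAT1-2. A single mating-type locus segregates equally at meiosis, so any bias would have to come from something else that differs between the parents or their spores.

Chromosome rearrangements between T. reesei strains can produce aneuploid or inviable ascospores, and linked differences in germination or a spore killer could distort recovery. Here, however, the complete assemblies match outside the mating-type locus, which leaves little room for any of these. Because MAT1-2 replaces MAT1-1, there is also no second mating-type locus to segregate, and no evident new duplication for repeat-induced point mutation to attack. Nothing given suggests that germination at 30 °C would favour either type.

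Independence is the other requirement. Each ascus holds sixteen spores derived from four meiotic products, so sampling only a few asci would yield many duplicates. Random picking from dozens of pooled fruiting bodies makes that effect negligible. Purification and the parental PCR controls deal with mixed colonies and mistyping.

The number of MAT1-2 isolates among n can therefore be treated as binomial with probability one half. She needs the smallest n for which the chance of 24 or more reaches 0.95. That chance is the sum of the binomial coefficients "n choose k", for k from 24 to n, divided by 2 to the power n. Typing 48 gives 24 on average but succeeds only about 56% of the time. Typing 59 gives about 94.1%, and typing 60 gives about 95.4%.

The 1:1 assumption is very likely sound, and she should go ahead and type 60 purified isolates, picking enough extra germlings to cover her usual losses during purification.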